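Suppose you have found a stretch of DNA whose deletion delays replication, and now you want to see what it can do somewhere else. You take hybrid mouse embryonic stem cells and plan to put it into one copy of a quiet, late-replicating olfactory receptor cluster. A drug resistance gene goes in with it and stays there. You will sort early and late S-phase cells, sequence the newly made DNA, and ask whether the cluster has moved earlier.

Notice that you are inserting two things, and either could move it. Most of you would run the resistance gene from mouse PGK. But that promoter can advance a late domain by itself, imitating your element or hiding its contribution. CAG can push further still.

So choose human PGK. Yes, you want the human promoter in the mouse cell, and you should read the sequence to be sure. It leaves timing alone at most sites, provided the transcript is short and terminated. Let it run through a long gene and it too can advance replication.

The direct comparison rests on thin evidence, so put the cassette alone at your site as well. With replicates, calculate log2(early/late) in 50-kb bins, take edited allele minus homolog, and subtract the parental difference. That control should be flat, bin by bin and overall, and somewhere this late you need multiple S-phase fractions to trust it. Then inspect each allele's nascent RNA for readthrough. If the control moves, or your element increases transcription, cut out the cassette and measure again.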